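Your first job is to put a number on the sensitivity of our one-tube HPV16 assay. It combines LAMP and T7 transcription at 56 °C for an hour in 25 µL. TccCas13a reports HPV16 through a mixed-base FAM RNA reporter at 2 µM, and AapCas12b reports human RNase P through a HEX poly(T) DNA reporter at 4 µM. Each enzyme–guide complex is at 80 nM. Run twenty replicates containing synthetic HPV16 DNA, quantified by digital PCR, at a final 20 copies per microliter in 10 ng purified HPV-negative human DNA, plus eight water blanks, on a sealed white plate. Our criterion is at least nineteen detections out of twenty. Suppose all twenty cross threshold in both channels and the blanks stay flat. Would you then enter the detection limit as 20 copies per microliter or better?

At 20 copies per microliter we put 500 copies into each tube, so random sampling will not leave any empty, and digital PCR makes a large input error unlikely. That load is plausible for LAMP, and twenty out of twenty meets our counting rule. Flat blanks argue against widespread carryover or a reporter that simply breaks down at 56 °C. What remains is whether FAM in those wells necessarily means HPV16.

The RNA reporter spends an hour alongside two nucleases. Every test well contains 10 ng of human DNA, roughly 3,000 RNase P copies at a typical 3.3 pg per haploid genome, so Cas12b becomes activated whether or not HPV16 amplifies. It prefers single-stranded DNA, but the collateral activity of Cas12 enzymes is not always confined to DNA, though results differ between laboratories on whether this gives false signals in one tube. Here we have up to 80 nM active enzyme meeting 2 µM mixed-base RNA, and even slow cleavage could carry FAM over threshold. The 4 µM poly(T) would compete at first, but that protection fades as it is cut. The reverse problem is less concerning, since Cas13 is an RNase and should leave the DNA reporter alone.

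Would our blanks expose this? In water there is no RNase P amplicon, Cas12b stays inactive, and the RNA reporter survives. We would therefore see two positive channels in every sample and flat blanks both if the assay worked perfectly and if the internal control were generating the FAM signal. Mispriming on human DNA is a weaker candidate because Cas13 still needs its guide's target, while any HEX bleed into FAM would also escape these blanks. None of this shows that the signal is false, but I am confident that this plate cannot distinguish the explanations.

So I would not enter the limit yet. We should run twenty wells with 10 ng of the same human DNA and no HPV16, using the complete mix and the same threshold. If HEX rises while FAM stays below threshold for the full hour, we enter 20 copies per microliter or better, for synthetic target in that background. If FAM also crosses, our twenty detections do not establish a limit.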